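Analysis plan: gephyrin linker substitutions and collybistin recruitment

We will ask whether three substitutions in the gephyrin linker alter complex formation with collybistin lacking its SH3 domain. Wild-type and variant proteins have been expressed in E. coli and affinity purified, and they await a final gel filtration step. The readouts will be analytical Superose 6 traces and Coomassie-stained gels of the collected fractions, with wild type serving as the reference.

For every construct, we will collect trimers (apparently 315 kDa) and higher oligomers (about 1.2 MDa) separately, then mix each pool with collybistin, with and without Folch brain lipids. Comparing only lipid-free trimers would be uninformative, because even wild type yields no column-stable complex that way, despite the SH3 deletion.

We will compare void peak heights and each protein's share of band intensity in the void only between matching pools and lipid conditions. Otherwise, pooling differences could masquerade as mutation effects. Wild-type higher oligomers with lipid, which should assemble best, will be the positive control.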